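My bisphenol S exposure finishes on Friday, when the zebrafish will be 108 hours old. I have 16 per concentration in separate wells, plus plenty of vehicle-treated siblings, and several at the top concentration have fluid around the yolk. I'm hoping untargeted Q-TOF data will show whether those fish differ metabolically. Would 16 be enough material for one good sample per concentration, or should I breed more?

You probably have enough for 8–12 samples per concentration already, since one larva can rival ten in quality-filtered features on a sensitive Q-TOF. Merging them would average away the very difference you are after.

On Friday, record each fish's appearance and freeze it individually. Because this works better in some labs than others, first compare filtered coverage using one, two and ten spare siblings. If singles hold up, freeze-dry and bead-mill affected and unaffected fish separately, each in 500 µL of 80% isopropanol. Save pooling for your quality-control reference.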